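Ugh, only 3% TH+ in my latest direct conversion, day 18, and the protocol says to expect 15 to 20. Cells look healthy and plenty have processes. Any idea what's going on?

My best bet is that too few cells got all the factors at a useful dose, although day 18 may also be early. Healthy cells with processes suggest that neuronal conversion is working better than dopaminergic specification. First check the protocol's time point and denominator, since 3% of all nuclei could easily be 15% of neurons.

If the gap is real, I'd consider these causes in order.

- One virus may be weak, especially after a new prep or repeated thawing. With three separate vectors each reaching 60% of cells, only about 22% get all three. Retitre, use fresh aliquots and compare your usual dose with twice as much, including rtTA if it is separate.
- TH may still be coming up. Keep any remaining wells until days 25 to 35, with fresh doxycycline every two days if your system is inducible, and fresh cAMP and growth factors.
- The starting cells may have drifted. High passage reduces conversion, and unconverted dividing cells dilute the percentage. Thaw an earlier passage, match the recommended density and test for mycoplasma.
- The medium may not suit your cells. In human glial progenitors, NDiff227 and CHIR99021 can lower TH while neurons still form, so if you use either on those cells, start here. Try Neurobasal/B27 with your growth factors and no CHIR99021, SMAD inhibitors or valproate. Adult fibroblasts benefit from CHIR99021 and SMAD inhibitors, so keep those and try 1:1 DMEM/F12 and Neurobasal with N2, without valproate. Lines may differ, so run your current medium alongside.
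- The stain may be missing dim cells. Run a known TH-positive sample alongside, and titrate the antibody if that looks weak too.

The quickest way to separate these is to stain a spare well for TH, MAP2, DAPI and NURR1 or another delivered factor. Sparse factor staining points to delivery or induction. Plenty of factor-positive neurons with faint TH favours waiting or changing the medium. Few MAP2-positive cells despite good expression implicates the starting cells or medium, and remember that stressed fibroblasts and glia can grow convincing processes too.

Don't discard this run. For the next one, compare old and fresh virus on early-passage cells, fixing at days 18 and 28. If TH stays low despite good delivery, try adding FOXA2, plus REST knockdown for adult cells, or ask the originating lab for cells and virus that work.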